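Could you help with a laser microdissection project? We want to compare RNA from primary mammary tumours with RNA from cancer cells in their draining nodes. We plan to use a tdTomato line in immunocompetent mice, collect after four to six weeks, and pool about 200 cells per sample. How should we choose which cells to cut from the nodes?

Your selection will presumably rest on a label that can last longer than the cell carrying it. Such labels end up marking whatever stores them. In PET cell tracking, for instance, radioactive metal from dead cells settles in bone and mimics cells that migrated there.

In your nodes, the store is the follicular dendritic cell network. Cut by colour and you could report its stromal transcripts as a programme that cancer cells adopt on arrival.

These networks accumulate tumour-derived tdTomato even without metastasis. They have large nuclei and lack CD45, so choosing red, CD45-negative cells won't protect you. Take nodes from mice with size-matched primaries, and stain guide sections beside each cutting section for CD21/35 and IgD, with CD169 for sinus macrophages. Mark off the CD21/35-bright networks within follicles and any macrophages with red specks. Cut only intact, nucleated, reporter-filled cells outside those areas, looking first in the subcapsular sinus.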